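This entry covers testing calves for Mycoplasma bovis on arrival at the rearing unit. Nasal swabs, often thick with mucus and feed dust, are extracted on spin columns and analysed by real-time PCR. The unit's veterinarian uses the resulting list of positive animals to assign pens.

1. Request nasopharyngeal swabs when feasible. In sheep they are cleaner and richer in mycoplasma, while nasal swabs can miss most carriers even after dilution.
2. Test each eluate at full strength and at 1:10, whatever its first result. Columns can let through enough inhibitor to silence a positive, so the weaker template may reveal several times more infections.
3. Score specific amplification in either well as positive, because dilution can also lose scarce target. Check the melt peak in dye assays.
4. Compute Cq(1:10) − Cq(full strength). Tenfold less target should add about 3.3 cycles, so a distinctly smaller difference signals inhibition.
5. Set the routine dilution by comparing how many calves each well alone detects. Completely blocked reactions have no Cq and escape step 4.
6. Report nasal negatives as "no shedding detected", since carriage remains possible.

This precaution rests on limited sheep evidence, so check it on your first calf batches. If differences stay near 3.3 and dilution adds no positives, use full-strength eluate.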